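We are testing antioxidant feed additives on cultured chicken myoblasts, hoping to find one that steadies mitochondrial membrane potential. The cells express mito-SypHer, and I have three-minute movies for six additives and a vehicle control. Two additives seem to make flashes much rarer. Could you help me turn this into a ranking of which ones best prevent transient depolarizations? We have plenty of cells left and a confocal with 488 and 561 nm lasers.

Use those spare cells to reimage before ranking anything. A flash is the alkalinization that accompanies a depolarization, so an additive that merely blunts the pH change could top your list without preventing a single event.

Begin with vehicle cells, trying TMRM at 4–20 nM and collecting both colors concurrently, one frame per second or faster. Labs disagree about how reliably the signals pair up, and chicken myoblasts need their own check. Look for flashes with about 90% or more of control depolarizations.

For each additive, pick out sudden, recovering TMRM losses larger than baseline noise without looking at SypHer. Treat a patch that fades together as one event. Then ask whether that patch stayed in focus and whether SypHer rose above noise at the same onset, give or take a frame. Aim for 60–200 events per condition from at least three preparations.

Rank by depolarizations per cell per minute, and beside each rate show events with flashes divided by all events. Flag any additive that collapses resting TMRM fluorescence, since mitochondria that are already depolarized will also look quiet.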